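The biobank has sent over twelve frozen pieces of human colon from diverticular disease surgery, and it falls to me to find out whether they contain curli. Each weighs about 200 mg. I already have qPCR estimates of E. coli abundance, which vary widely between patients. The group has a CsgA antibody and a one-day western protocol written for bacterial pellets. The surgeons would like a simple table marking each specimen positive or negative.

My worry is filling that table with false negatives. The pellet protocol uses formic acid once, and fibers in gut tissue may survive that and never leave the well.

With human-tissue precautions, I will cryogrind each piece, boil 50 mg in SDS buffer and wash the insoluble material twice. Then comes the part I cannot shorten: 500 µL of 90% formic acid in the hood, an hour at −80°C and a day on the acid-compatible lyophilizer, performed three times with new acid. I will resuspend in 50 µL of sample buffer, clarify and run 20 µL unheated. The wells must reach the membrane along with the 15–17 kDa monomer and its dimer. Anything staining only at the top gets more rounds.

I am extrapolating from thin evidence on Salmonella in mice, so I will first split an E. coli-rich specimen across zero, one and three rounds and watch for signal shifting downward. Uncolonized mouse colon offers an imperfect specificity control. My table will say "not detected" for blanks, with bacterial abundance alongside.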